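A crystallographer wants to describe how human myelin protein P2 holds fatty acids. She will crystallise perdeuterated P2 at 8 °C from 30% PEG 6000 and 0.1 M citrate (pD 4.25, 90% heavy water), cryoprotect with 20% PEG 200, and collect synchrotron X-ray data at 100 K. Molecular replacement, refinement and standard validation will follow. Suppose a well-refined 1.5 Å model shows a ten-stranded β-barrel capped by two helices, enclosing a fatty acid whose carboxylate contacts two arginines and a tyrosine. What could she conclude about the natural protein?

Let's start with what the map can support. At 1.5 Å we can trace the barrel and helices confidently and see which side chains meet the ligand's head group. What we need to ask is whether the preparation could have created that arrangement.

First we have deuteration and cooling. Replacing hydrogen with deuterium can shift stability and pKa values a little, but usually moves heavy atoms by only tenths of an ångström or less. Cooling to 100 K can favour particular side-chain or lipid-tail conformations. Neither is likely to invent a fold or a buried binding site.

Next we have the acidic buffer. Could it protonate the fatty acid and change how it binds? A free fatty acid has a pKa near 5, but two neighbouring arginines should strongly favour the charged form. The arrangement is also the characteristic one in the fatty acid-binding protein family, so we have little reason to suspect an acid artefact.

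Finally, we should ask where the ligand came from. Perdeuterated protein is recombinant, so the fatty acid most likely came from the expression host and may be a mixture. PEG can produce elongated density too, but a forked head group meeting two arginines and a tyrosine fits a carboxylate much better. This limits what we say about the ligand's identity, while leaving the binding mode intact.

So she can reasonably conclude that natural P2 has the same ten-stranded barrel and two-helix cap, and can hold a fatty acid inside with its carboxylate anchored by those arginines and the tyrosine. The structure does not tell us which lipids occupy it in myelin, how tightly they bind, or how the cap moves at a membrane. Mass spectrometry would identify the bound species if she wants to name it, but the structural description stands.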